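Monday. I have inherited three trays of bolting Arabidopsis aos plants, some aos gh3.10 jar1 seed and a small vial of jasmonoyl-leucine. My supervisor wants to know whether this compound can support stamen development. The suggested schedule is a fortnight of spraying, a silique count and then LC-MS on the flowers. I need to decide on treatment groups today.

What would empty stems tell me? Very little, because even the real hormone, JA-Ile, gives almost no siliques when sprayed. Free jasmonic acid is also poor. Methyl jasmonate (MeJA) works dependably, but a volatile ester cannot vouch for a polar conjugate. Nor can LC-MS, since flowers can hold about normal amounts of JA-Ile and remain sterile.

So the vial stays frozen while I pilot delivery. Six plants each will get 0.1% Tween-20, 500 µM JA-Ile or, in another chamber, 440 µM MeJA, daily for fourteen days. I expect JA-Ile to fail. Poor access to the anthers is only the suspected cause, but I will then try placing it inside buds, with COI1–JAZ binding across several JAZ proteins as my fallback.

Only when JA-Ile rescues repeatedly will I give the leucine conjugate by that route, beside all three controls. I will add the triple mutant, checking that it lacks detectable JA-Ile, because plain aos could rebuild the hormone from released jasmonic acid. I will score responders and siliques per plant.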